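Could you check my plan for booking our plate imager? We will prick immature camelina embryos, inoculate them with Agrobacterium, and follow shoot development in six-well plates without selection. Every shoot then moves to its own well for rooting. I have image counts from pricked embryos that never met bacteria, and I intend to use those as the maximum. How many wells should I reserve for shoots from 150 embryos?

Your counts could be too low. In these embryos, inoculation after pricking can give two to three times as many shoots as pricking alone, although inoculation by itself appears to do nothing. First run at least three plates of pricked, inoculated embryos beside pricked controls, all with Timentin and without selection. Count adventitious shoots per starting embryo, treating plates as replicates. Reserve 150 times the combined treatment's mean, and recount during elongation. The evidence for this increase is thin, so let your own plates decide the booking.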